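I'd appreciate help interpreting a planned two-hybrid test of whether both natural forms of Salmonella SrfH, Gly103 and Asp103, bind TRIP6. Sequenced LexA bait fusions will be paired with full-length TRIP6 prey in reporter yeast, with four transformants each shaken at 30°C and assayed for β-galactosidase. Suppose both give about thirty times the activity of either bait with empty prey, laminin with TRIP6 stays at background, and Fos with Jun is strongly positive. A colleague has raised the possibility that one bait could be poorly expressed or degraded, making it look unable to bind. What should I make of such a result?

Your colleague's concern is best weighed by following the bait through to the enzyme reading. Sequencing establishes that each plasmid encodes the intended fusion, but some of that protein could be degraded, misfolded or left in the cytoplasm. Only the portion that reaches the nucleus, occupies the LexA operators and recruits TRIP6 prey will contribute to prey-dependent transcription. A clipped LexA fragment lacking SrfH could occupy operators without recruiting anything, while free SrfH could tie up prey away from the DNA. Further along, incomplete cell lysis would leave some β-galactosidase unmeasured.

All these losses lower the signal. To make a variant look unable to bind, they would have to bring it close to background, yet both of yours are about thirty times above it. Enough of each bait must therefore be present and functional. Unequal expression could still conceal an affinity difference, particularly if the operators or reporter are near saturation, but it would not undo either positive result.

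The other possibility is that enzyme is made without SrfH recruiting TRIP6. A bait might activate transcription itself, or TRIP6 might stick to LexA or reach the promoter independently. Either would have to supply most of the signal to mislead you. The low activity with empty prey excludes the first, and the background reading for laminin with TRIP6 argues strongly against the second. Fos with Jun confirms that the reporter and assay work.

I would conclude that both Gly103 and Asp103 SrfH interact with TRIP6 in the yeast two-hybrid assay, so neither residue prevents the interaction. Similar activities do not establish equal affinities or identical behaviour in infected cells. A LexA immunoblot would help if you later compare binding strengths, but you do not need one for this conclusion.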